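A protein modeller naturally assumes that more runs will settle which of two physical models is better. But rerunning one protein only sharpens the answer for that protein, and a different protein or scoring measure may reverse it. Repetition reduces the uncertainty that it samples and leaves the rest hidden.

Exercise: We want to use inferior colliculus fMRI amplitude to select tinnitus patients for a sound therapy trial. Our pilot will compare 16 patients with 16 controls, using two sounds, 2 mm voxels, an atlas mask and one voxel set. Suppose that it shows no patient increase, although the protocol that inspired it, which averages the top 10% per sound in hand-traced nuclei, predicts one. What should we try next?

Solution: The disappointing estimate comes from one scoring procedure. Collecting more data under that procedure would narrow the interval without showing whether another gives a different answer. Extra volunteers resemble the modeller's extra runs, and the mask and voxel rule resemble the scoring measure. We might prematurely abandon the marker, or blame our recruitment. Whereas new proteins need new simulations, our first check needs only the existing scans.

The same people can show a tinnitus increase with hand tracing and per-sound selection, and no significant increase with a template and fixed voxels. The outline appears to be the larger influence, and can act more on patients. Why is unknown, and neither version is known to be correct.

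Keep the atlas analysis as primary. Have the nuclei traced blind, and change only the mask. Then apply per-sound selection within both masks. Subtract each person's atlas amplitude from their traced amplitude, and compare those differences between groups. If the methods disagree, inspect mask volumes, registration and voxel locations. Report an increase confined to the tracings as dependent on the method, and don't yet select patients by it.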